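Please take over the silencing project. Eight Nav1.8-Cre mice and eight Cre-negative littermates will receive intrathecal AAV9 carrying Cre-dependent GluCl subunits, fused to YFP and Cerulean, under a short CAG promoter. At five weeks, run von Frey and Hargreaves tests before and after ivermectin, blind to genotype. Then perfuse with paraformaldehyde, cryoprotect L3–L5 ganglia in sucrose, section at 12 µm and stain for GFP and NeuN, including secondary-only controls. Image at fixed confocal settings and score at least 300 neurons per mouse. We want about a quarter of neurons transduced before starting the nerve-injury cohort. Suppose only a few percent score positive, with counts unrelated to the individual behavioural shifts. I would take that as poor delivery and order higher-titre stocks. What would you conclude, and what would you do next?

A low count would show that few cell bodies contain enough tagged protein to cross the scoring threshold. Whether it also shows poor delivery depends on what else could hide a transduced neuron. Intrathecal injections can miss, so delivery failure remains possible. Cre restriction is an unlikely explanation, because the Nav1.8 lineage includes most ganglion neurons. Five weeks should allow expression, and ordinary GFP antibodies recognise both YFP and Cerulean, making fixation-related loss of native fluorescence a minor concern.

The nature of the reporter matters more. Expectations based on soluble GFP, which accumulates throughout the cell body, transfer poorly to a tag on a membrane channel. GluCl may be sparse, turned over or exported along axons, leaving a faint somatic signal against considerable ganglion autofluorescence. Yet relatively few open chloride channels may suffice to reduce firing. Secondary-only sections and Cre-negative mice establish background, but neither shows that a weakly expressing neuron would be detected. Fixed settings and larger counts simply apply the same detection limit consistently.

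The missing correlation cannot settle this. Counts confined to a few percent offer little range across eight mice, and noisy behavioural shifts could be unrelated to them under either explanation. The group comparison is more informative. An ivermectin effect confined to Cre-positive mice would suggest functional expression that staining underestimates, whereas similar shifts in both genotypes would suggest drug or retesting effects. Higher titre would not directly fix a detection problem and could add ganglion toxicity.

I would conclude that transduction remains unmeasured with adequate sensitivity, with undercounting a substantial risk, though I cannot be sure it is the cause. Before ordering virus, run sensitive in situ hybridisation on spare sections, using probes that distinguish the two subunit transcripts, since both are required. Use Cre-negative ganglia to establish background from unrecombined vector. If roughly a quarter of neurons express both and the behavioural effect depends on genotype, proceed with the existing stocks; if few do, improve delivery.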